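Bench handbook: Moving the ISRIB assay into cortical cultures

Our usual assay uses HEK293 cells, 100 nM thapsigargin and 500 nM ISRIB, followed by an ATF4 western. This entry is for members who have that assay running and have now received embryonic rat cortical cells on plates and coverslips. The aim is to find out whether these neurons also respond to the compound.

1. Prepare vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with 2 µM GSK2606414. Keep both drug groups, because the PERK inhibitor should remove most neuronal ATF4, while ISRIB can leave it almost untouched.
2. Treat HEK293 cells the same day. Losing ATF4 there verifies the stock, which a strong neuronal band might otherwise lead you to discard.
3. Stain for ATF4 and MAP2 at about 6 and 24 hours. Score background-subtracted nuclear ATF4 separately in MAP2-positive and MAP2-negative cells, because ISRIB suppresses the non-neuronal signal and lysates mix the two.
4. At five hours, give other coverslips 50 µM homopropargylglycine in methionine-free medium for 30 minutes, then perform click detection. Use cycloheximide to define background. This step matters most, since neuronal translation can partly recover while ATF4 stays high.
5. Compute (stressor − stressor with drug)/(stressor − vehicle) to put both outputs on one scale. Recovery of translation counts as a response even without ATF4 reversal.
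6. Repeat with fresh dissections before relying on this pattern. It rests on little evidence, and not every lab sees it.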